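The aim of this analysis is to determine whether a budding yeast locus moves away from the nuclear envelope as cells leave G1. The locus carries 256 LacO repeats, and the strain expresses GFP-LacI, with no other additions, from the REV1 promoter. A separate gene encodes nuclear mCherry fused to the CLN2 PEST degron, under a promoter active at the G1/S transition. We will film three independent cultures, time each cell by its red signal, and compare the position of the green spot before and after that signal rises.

**Suitability of the strain.** A degron is a concern when it sits on the protein that forms the spot. In budding yeast at low expression, N-terminally tagged GFP-LacI bearing the CLN2 degron yields spots roughly 15-fold less intense than the degron-free protein at matching background. The remedy is to express stable protein from a weak promoter.

Our GFP-LacI is already stable and weakly expressed. The degron belongs to mCherry, a separate protein that plays no part in binding the array. There it usefully clears the red signal between cycles, so that each new rise can be timed. No redesign or correction is called for.

**Processing and comparison.**

1. We will acquire both channels at fixed intervals, with the same settings for all cultures, and register them using multicolour beads.
2. We will segment each nucleus from its diffuse green fluorescence and fit the spot's position in three dimensions.
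3. We will divide the distance from the spot to the nuclear edge by the nuclear radius, so that nuclear growth is not mistaken for movement.
4. We will define time zero as the first of two consecutive frames in which background-subtracted red fluorescence exceeds a threshold chosen in advance. Because mCherry takes time to mature, this landmark lags transcription, and we will also record bud emergence.
5. We will exclude cells that die or leave the field, and report the number of frames without a fitted spot.
6. For each cell, we will average the normalised distance over fixed windows before and after the transition and take the difference.
7. We will summarise those differences by culture and report their mean and confidence interval, treating cultures as the independent replicates.

The study will proceed with both reporters unchanged, and spot positions will be analysed in the standard way.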